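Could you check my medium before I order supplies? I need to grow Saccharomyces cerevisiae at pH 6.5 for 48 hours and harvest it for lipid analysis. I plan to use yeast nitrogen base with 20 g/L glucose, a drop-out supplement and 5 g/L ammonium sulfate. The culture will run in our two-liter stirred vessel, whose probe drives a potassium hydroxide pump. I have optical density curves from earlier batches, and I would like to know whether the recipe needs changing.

A hasty answer would predict that this culture will turn acidic and would have you reformulate a perfectly suitable medium.

That concern applies when nothing titrates the culture. Yeast release protons as they assimilate ammonium, so an ordinary flask can end up near pH 3.5. There, the remedy is 2.5 g/L each of ammonium sulfate and urea with very dilute citrate-phosphate. Urea alone can slow growth markedly and raises pH, while even about 35 mM of that buffer causes a long lag at neutrality.

Your probe drives a base pump, however, so the acid is neutralized as it appears. Keep your 5 g/L ammonium sulfate and proceed as usual.

1. Calibrate the probe, and check it against an external meter after sterilization.
2. Set the controller to pH 6.5, fill the base reservoir and prime the line.
3. Inoculate, and log pH and base use alongside optical density.
4. Confirm the pH of a fresh sample midway and at harvest.

You need neither urea nor extra buffer for this run.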